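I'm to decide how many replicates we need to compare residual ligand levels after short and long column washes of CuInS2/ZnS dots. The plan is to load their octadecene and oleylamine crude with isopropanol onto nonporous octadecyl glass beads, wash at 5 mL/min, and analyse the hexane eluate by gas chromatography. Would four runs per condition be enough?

Any count assumes that the product stays put during washing, yet we're loading in something that dissolves its carrier. When a wetting film provides the retention, dissolving it lets product and impurities leave together.

Ethanol weakens CdSe/ZnS capture this way, because the precipitate alone doesn't adhere. Isopropanol probably does too, though I can only suspect it for our dots. An almost empty eluate would look wonderfully low in ligand, however often I repeated it.

So I'll first try methanol, which should keep the dot-bearing oil separate and on the beads. If a shake test under UV shows fluorescent coatings, I'll load in methanol and wash with about two dye-clearance volumes of it. Ethanol, the stronger extractant, will follow for only half a volume. I'll estimate the replicates from pilot runs of that sequence, varying the methanol wash and expressing ligand per amount of dots recovered.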